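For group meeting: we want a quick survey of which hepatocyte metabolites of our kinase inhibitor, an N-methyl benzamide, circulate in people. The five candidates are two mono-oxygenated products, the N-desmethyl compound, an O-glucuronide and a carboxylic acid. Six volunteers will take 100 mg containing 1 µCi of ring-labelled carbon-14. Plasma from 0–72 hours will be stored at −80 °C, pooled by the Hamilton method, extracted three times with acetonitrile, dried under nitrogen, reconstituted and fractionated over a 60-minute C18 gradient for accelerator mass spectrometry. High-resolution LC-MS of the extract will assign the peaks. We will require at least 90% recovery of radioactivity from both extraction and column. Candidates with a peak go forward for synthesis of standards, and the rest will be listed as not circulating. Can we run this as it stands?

Accelerator mass spectrometry counts carbon-14 whatever molecule holds it, so I need to ask whether a peak could be missing, or present, for reasons unrelated to what circulated. Loss of label seems unlikely, since a ring label should survive demethylation and amide hydrolysis. Sensitivity should be ample at 1 µCi. Poor extraction of the glucuronide or acid is largely covered by the recovery criteria, and high-resolution MS should expose coelution of candidates with different masses. Hamilton pooling dilutes short-lived species, but in proportion to exposure, which is what I want.

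What recovery cannot reveal is one labelled compound turning into another. An ether glucuronide should tolerate this workup, and the benzamide should not hydrolyse appreciably. The N-methyl group gives me more pause. Demethylation proceeds through an N-hydroxymethyl intermediate, and on an amide that intermediate can last long enough to circulate. It has the mass of a mono-oxygenated product, so it could be one of those two candidates, although I have no structures to say that it is.

Such a compound can lose formaldehyde, particularly with base or warmth. Plasma drifts alkaline as it loses carbon dioxide, and this protocol involves thawing, pooling, repeated extraction and drying. Storage at −80 °C protects none of those steps. The product would be the N-desmethyl compound, with the ring label intact. I could then see excellent recovery, strike off a real circulating metabolite and overstate another. LC-MS of the same extract would simply agree.

That is a risk rather than a prediction, but it bears directly on the list, and testing it is cheap. I am fairly confident that the design is otherwise sound. Before processing the volunteers' plasma, I would spike fresh hepatocyte incubate into blank plasma, take it through freezing and the full workup, and compare it with the same incubate added to blank extract just before injection. If a mono-oxygenated peak falls as N-desmethyl rises, I would use a cold, mildly acidified workup shown to preserve it. Otherwise I would run the study as written.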